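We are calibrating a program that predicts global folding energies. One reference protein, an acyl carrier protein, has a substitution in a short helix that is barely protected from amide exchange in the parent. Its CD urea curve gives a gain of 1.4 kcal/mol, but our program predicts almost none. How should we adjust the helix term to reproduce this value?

CD registers independently fraying helices too, so stabilizing one can inflate a two-state estimate of global stability. Your program may be right, so postpone the adjustment.

Measure amide exchange in both proteins under matched conditions, expecting little core slowing and possibly more near the substitution. Sample both from a quarter to three times the parent's core half-life, adding early and late points and targeting 5% precision. Assuming EX2 exchange, calibrate against RT ln(k_parent/k_variant) for the most protected amides. Support for this effect is narrow, so do not simply scale down the CD value.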